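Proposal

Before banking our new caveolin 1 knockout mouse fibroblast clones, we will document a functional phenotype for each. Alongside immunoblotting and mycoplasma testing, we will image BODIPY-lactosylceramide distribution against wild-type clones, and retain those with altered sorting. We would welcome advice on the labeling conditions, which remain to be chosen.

Review

The open choice determines whether the cells face any load, and a weakness that matters only under load escapes a gentle test. A membrane-directed antifungal can be wrongly dropped because it inhibits Cryptococcus at the body's carbon dioxide level but not in room air. A customary short pulse would be your room air. Routes quicker than caveolae probably dominate it, so you could discard sound knockouts for looking normal.

Their missorting can take hours of excess lipid to appear. Specify 5 µM albumin-complexed probe for 3 hours at 37 °C, a 1-hour chase, and measurement of lysosomal accumulation. Include 15-minute controls, which should be indistinguishable. Because experience varies among laboratories, confirm the difference in several immunoblot-verified knockouts before making it a criterion for banking.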